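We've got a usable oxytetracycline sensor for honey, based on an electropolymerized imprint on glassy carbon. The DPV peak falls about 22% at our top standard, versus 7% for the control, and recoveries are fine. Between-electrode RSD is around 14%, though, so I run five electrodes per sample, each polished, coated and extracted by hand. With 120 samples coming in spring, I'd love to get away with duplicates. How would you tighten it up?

I'd start by normalizing each electrode to its own stable blank, if you don't already, and then control film growth. Duplicates need an RSD of about 9% to match your present five-electrode precision.

1. Stop deposition at a fixed charge, using the value from your best films. Use fresh monomer solution, constant temperature and fixed electrode positions.
2. Standardize polishing, say two minutes on 0.05 µm alumina and a brief sonication. Coat only discs with ferricyanide peak separations below about 80 to 90 mV and currents within 5% of normal.
3. Extract electrodes together in a holder, with fixed volume, stirring and time. Reject any whose blank lies more than 10% from the batch median.
4. Time incubation and rinsing exactly, and repeat blanks until they agree within 1%. With only 22% suppression, a 1% current error already contributes roughly 4% to the response.

Test this with about ten electrodes over three days in spiked honey extract, near your decision level.

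If the RSD stays above 9%, follow each sample with a known spike on the same electrode, within the linear range, to correct for its sensitivity. Also try regeneration, since even three uses per film would save most of the polishing. In spring, run a third electrode whenever duplicates differ by more than about 25%.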